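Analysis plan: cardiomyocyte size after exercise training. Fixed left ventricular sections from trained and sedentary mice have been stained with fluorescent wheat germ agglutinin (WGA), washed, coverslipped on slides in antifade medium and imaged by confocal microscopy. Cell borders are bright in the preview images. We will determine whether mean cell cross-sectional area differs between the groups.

We will segment the existing WGA images, measure transversely cut cells and compare groups using one mean per mouse. WGA retention becomes a concern in expansion microscopy, where amine-based anchoring can miss this lysine-poor lectin and let it wash out of the digested gel. That calls for biotinylated WGA, acrylamide-modified streptavidin before gelation and a biotin-coupled dye afterward, with a pilot because results vary between laboratories. Our sections went straight onto slides and are never gelled or digested, so the direct stain is appropriate. We will check the segmented borders by eye and apply no retention correction.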